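A mouse researcher would naturally assume that a rotating rod tests coordination as well on the eighth trial as on the first. From my reading, it may not. Clumsy mutants with previous experience can stay on as long as normal mice, possibly through learned compensation, so a null result becomes ambiguous.

What I take from this is that a challenge can lose its bite with exposure. Finding no difference late may say little about what it does when new.

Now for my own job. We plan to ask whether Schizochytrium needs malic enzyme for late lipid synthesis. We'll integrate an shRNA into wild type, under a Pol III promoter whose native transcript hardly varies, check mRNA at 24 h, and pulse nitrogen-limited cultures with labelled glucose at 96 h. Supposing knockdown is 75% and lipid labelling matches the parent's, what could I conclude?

By the pulse, my cells will have lived with the hairpin all through the run, so they resemble the experienced mice, and normal labelling resembles normal time on the rod. I'd be tempted to say that a quarter of the usual transcript suffices, when considerably more might be present. The likeness is only in pattern, and I can't simply test earlier, as one would with mice, because late synthesis is my question.

In this organism shRNA repression eases during culture, however level the promoter's native transcript. Lack of an RNA-dependent RNA polymerase to amplify the signal is a plausible, unproven reason. Taking the roughly 20% recovered by adding one as a stopgap correction, I'd estimate 55–63% knockdown at 96 h. I could claim only that labelling tolerates partial repression of uncertain depth. To say more, I'll measure target mRNA at the pulse, in three independent transformants and a parent culture of equal age.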